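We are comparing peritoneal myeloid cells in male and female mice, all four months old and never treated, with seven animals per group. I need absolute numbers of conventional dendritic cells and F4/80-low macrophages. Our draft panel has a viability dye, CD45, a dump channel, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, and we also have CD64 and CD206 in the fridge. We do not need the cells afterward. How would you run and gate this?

Most people would start by scoring CD115+ cells as macrophages, perhaps backing that up with CD64 or CD206. However, F4/80-low MHCII+ cells coexpressing CD115 and CD11c are partly monocyte-derived and partly apparent dendritic cells, and your spare antibodies will not fully untangle them. A sex difference in those dendritic cells would masquerade as a macrophage difference.

Order an antibody to RELMα instead. Complete your surface stain on ice, fix and permeabilize, and apply it intracellularly. Draw the threshold from a fluorescence-minus-one control that has undergone every step.

Once you reach the live, dump-negative CD45+ F4/80-low MHCII+ singlets, your macrophage total is the CD115+ CD11c− cells plus coexpressing cells that contain RELMα. Your dendritic total is the CD115− CD11c+ cells plus coexpressing cells without it, although any bearing Ly6C probably came from monocytes. Make this division in all fourteen animals, since the proportion could differ by sex.

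Only small experiments underpin this assignment. See whether your conclusion survives placing all coexpressing cells in either lineage, and test Flt3L or CCR2 dependence if it does not.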